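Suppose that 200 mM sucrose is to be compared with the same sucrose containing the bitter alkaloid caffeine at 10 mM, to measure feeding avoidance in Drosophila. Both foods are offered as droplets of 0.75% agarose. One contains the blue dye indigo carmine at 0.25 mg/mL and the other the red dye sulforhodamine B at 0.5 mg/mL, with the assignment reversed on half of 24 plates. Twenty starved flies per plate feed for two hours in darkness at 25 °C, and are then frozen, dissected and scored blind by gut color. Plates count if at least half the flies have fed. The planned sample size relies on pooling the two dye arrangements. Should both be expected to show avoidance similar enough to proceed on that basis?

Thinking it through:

What we score is gut color, which tells us which food a fly swallowed, provided both dyes are visible after a modest meal. At these concentrations both show well in a dissected gut, and two hours is short enough that much of the meal remains in the crop. A trace of red might be easier to see than a trace of blue, shifting a few flies between purple and a single color. That would slightly weaken apparent avoidance in one arrangement and strengthen it in the other, without hiding a strong preference.

Next we need the choice to reflect caffeine more than dye. Darkness removes color as a cue, leaving taste. The blue works out to about 0.5 mM and the red to about 0.9 mM, against 200 mM sucrose on both sides. These are ordinary working levels for this dye pair, whereas 10 mM caffeine is a clear deterrent to flies. Caffeine is also uncharged here and neither oxidizes nor reduces the dyes, so we have no reason to expect it to erase either label.

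Suppose a small dye preference remains anyway. It would add to avoidance on twelve plates and subtract from it on the other twelve, cancelling in the mean but widening the spread. For illustration, a shift of 0.05 each way in the preference index, with a plate standard deviation of 0.20, gives a pooled deviation of about 0.21. That would cost very little power.

Excluding plates could upset that balance if one arrangement suppressed feeding. However, every plate offers starved flies concentrated sucrose without caffeine, so most should pass the threshold whichever color that food carries. Losing one or two would hardly matter.

Yes, we can be fairly confident that both arrangements will show clear avoidance of similar size. None of these concerns is large enough to undermine the sample size, so we should go ahead and pool them as planned.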